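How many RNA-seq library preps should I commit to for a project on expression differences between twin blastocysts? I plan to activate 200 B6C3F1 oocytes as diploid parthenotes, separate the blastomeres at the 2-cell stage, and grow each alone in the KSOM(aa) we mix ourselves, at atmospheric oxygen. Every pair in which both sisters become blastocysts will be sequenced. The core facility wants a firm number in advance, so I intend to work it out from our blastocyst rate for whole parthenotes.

Don't commit yet, because that rate will grossly overestimate your libraries. Separated parthenote blastomeres form blastocysts erratically in home-made KSOM(aa), although whole parthenotes and split fertilized embryos do well in it. Nobody knows why.

Start with a commercial single-step human IVF medium, such as G-TL. Divide pairs from one activation between it and your KSOM(aa), keeping sisters in the same medium and whole parthenotes alongside. Count pairs giving two, one or no blastocysts. Switch unless yours does equally well, then book two libraries per complete pair expected from that yield, after activation, splitting and collection losses.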